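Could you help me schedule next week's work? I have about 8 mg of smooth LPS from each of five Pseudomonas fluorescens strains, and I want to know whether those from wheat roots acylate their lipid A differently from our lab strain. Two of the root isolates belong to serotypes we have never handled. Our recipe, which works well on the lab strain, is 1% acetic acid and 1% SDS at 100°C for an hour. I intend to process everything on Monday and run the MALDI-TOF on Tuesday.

Test whether each strain's LPS actually cleaves before you commit your stocks. A recipe that suits the lab strain can leave a close relative largely intact. Tuesday's spectra would not warn you, since uncleaved material is almost invisible and the little that was released might be atypical. Move the instrument booking to Thursday and work in this order.

1. Put a small portion from every isolate through your recipe, with the lab strain as the positive control. Save the remainder.

2. Load matching amounts of heated and unheated LPS for SDS-PAGE, add a lane of unheated LPS at one tenth the load, and stain with silver. If the O-antigen ladder after heating is fainter than that lane, cleavage is roughly 90% or better.

3. Wherever a ladder remains, run a time course in 2% acetic acid and 2% SDS at 100°C, withdrawing a gel sample every hour for about four hours. Should that fail, repeat with 4% of both. A stubborn strain may need around four times the usual acid, SDS and time, but let the gel decide.

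4. Prepare each main sample using the mildest setting that erases its ladder. Leave cooperative strains on your present recipe to spare their lipid A.

5. For any strain that needed more, take a separately purified batch, heat it in 1 M acetic acid at 100°C for 1.5 to 4 hours, and check that the two spectra match.

6. Before interpreting acylation, look for missing acyl chains and for drops of 80 Da (phosphate) or 131 Da (aminoarabinose). Two acid procedures can share artifacts, so also compare the lab strain under ordinary and harsher conditions. Report each strain's treatment.

Your unfamiliar serotypes may pass at once. Little is known about how often resistance occurs or why, and serotype alone will not tell you.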